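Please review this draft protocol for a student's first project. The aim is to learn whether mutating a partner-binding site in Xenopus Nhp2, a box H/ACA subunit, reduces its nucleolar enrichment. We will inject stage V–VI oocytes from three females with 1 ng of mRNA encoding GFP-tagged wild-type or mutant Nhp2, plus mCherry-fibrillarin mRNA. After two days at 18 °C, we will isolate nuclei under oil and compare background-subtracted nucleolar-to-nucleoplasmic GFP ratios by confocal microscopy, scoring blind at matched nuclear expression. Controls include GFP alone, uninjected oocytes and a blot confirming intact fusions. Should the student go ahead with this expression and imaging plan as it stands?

The measurement can answer the question if wild-type GFP-Nhp2 becomes measurably enriched in nucleoli and the mutant is compared with it on equal terms. The main threat to the first condition is that a full-grown oocyte already holds a large stock of H/ACA particles. New protein might enter them slowly, while excess fusion accumulates in the nucleoplasm and compresses the ratio for both constructs. However, these oocytes have hundreds of large, active nucleoli, and a nanogram of mRNA with two days of expression is an ordinary way to label nucleolar proteins. Wild type against GFP alone will also reveal the available range, so poor enrichment would be evident and would not be mistaken for a mutation without effect.

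A second possibility is that the mutant is less stable or less efficiently imported, making its nucleoli dimmer for another reason. Taking a ratio within each nucleus at matched nuclear expression addresses this, and the blot guards against cleaved GFP inflating the nucleoplasmic signal. Nhp2 might also associate with nucleoli through RNA even when partner binding is lost. In that case unchanged enrichment would still be a correct answer to the stated question, which concerns localization and makes no claim about particle assembly.

The imaging raises few difficulties. Isolation under oil removes the yolky cytoplasm while retaining soluble nuclear protein, which would leak out in aqueous buffer and distort the denominator. Fibrillarin identifies nucleoli independently of GFP, so those with weak mutant signal will not be overlooked, and it is present in both groups. Uninjected oocytes establish background, blind scoring limits selection bias, and three females allow the difference to be assessed across biological replicates.

None of these risks is both likely and hidden from the existing controls. The student should go ahead with the plan as it stands.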